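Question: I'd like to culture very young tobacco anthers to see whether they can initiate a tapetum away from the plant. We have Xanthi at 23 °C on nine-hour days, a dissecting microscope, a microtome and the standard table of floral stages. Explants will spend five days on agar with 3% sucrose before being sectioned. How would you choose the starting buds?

Best answer: Your conclusion depends on an internal starting state that you can't see in the living explant, so you will need something visible to stand for it. Any such sign fails if it looks the same before and after the internal change. Staging tables hide this, because they give a slowly changing feature one row even when it extends over several.

The tempting sign here is unfused carpels, which the table puts at stage −6, with the tapetum at −5. Choose that way and many explants will be about a stage older than you think. You could report that a tapetum arose in culture when it was there at excision.

Under your conditions the inner tapetum is evident about three days after carpel initiation, at a pistil length near 0.6 mm. The tips fuse some two days later, at roughly 1.3 mm, although that length is thinly supported. Closure is simply too slow to stage anthers by.

Section a preliminary series, noting carpel state, inner tapetum and outer tapetum separately for each bud, and line the records up by pistil length. Look for starting material well below 0.6 mm, where carpels are only beginning to arch. Then fix the pistil and one anther from every donor bud at excision, and count its cultured anthers only if that reference anther has no inner tapetum.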